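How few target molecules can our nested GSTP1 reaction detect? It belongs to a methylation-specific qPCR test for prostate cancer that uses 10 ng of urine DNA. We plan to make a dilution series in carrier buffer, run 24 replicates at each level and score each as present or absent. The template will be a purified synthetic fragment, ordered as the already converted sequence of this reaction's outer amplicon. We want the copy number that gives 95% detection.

In low-input urine DNA, assays on different regions and strands of one CpG island often detect different prostate cancer patients. That is why patient testing defaults to two assays per island, with either one making the island positive. The disagreement might come from unequal sampling of regions, patchy methylation or incomplete bisulfite conversion.

Here, every template molecule is the same synthetic copy of one amplicon. There is no other region to sample, no methylation pattern to vary and no conversion step. The usual single-assay calculation applies, and it follows from how molecules fall into wells.

1. Let c be the mean number of copies delivered to a first-round reaction. Pipetting from a well-mixed dilute solution gives a Poisson distribution of actual counts around c.

2. Let k be the probability that any one copy yields a detectable product after both rounds. With copies acting independently, the number of successful copies is also Poisson, with mean kc.

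3. A reaction is negative when no copy succeeds, which has probability exp(−kc). The detection probability is therefore p = 1 − exp(−kc).

4. Rearranging gives ln[−ln(1 − p)] = ln k + ln c. Fit the positive and negative counts by binomial regression with a complementary log-log link, using ln c as an offset. The intercept estimates ln k.

5. Setting p to 0.95 gives c = −ln(0.05)/k, or about 3/k. Even a perfect reaction needs an average of three copies, because smaller amounts leave too many wells empty.

6. Put the confidence limits for k through the same formula to obtain an interval for the detection limit.

Run the one GSTP1 assay at 0.5, 1, 2, 4, 8 and 16 copies per reaction, with 24 replicates each and your usual blanks, and report 3/k with its interval.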